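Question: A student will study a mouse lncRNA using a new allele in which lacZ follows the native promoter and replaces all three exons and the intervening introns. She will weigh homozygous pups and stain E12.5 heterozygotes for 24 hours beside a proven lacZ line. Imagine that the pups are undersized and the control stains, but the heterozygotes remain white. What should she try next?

Model answer: Her measuring device was installed by removing part of the system being measured. In such cases, no signal can mean either no natural activity or that the installation abolished it. Her deletion might have eliminated regulatory or splicing sequences, so she could wrongly decide that the gene acts only later in development.

Small pups don't validate the reporter. Near-complete replacement of Hotair from exon 1 also gives a phenotype, yet fails to report, unlike replacement from exon 2. The cause is unsettled, and one locus cannot diagnose another.

She should therefore look for the endogenous RNA in E12.5 wild types. If it is absent, she should try other ages or inducing conditions. If it is present, she should suspect the allele, retain it for growth studies, and map expression by in situ hybridization or with a reporter that leaves exon 1 and the first intron intact.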